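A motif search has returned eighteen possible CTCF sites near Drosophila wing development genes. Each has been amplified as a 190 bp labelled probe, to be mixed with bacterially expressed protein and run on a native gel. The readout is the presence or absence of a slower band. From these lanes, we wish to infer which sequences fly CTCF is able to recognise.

With protein in excess, the bound fraction is roughly P/(P + Kd), where P is the active protein concentration and Kd is the dissociation constant. A band appears only if enough complex forms and survives electrophoresis. Both terms depend on the construct: trimming CTCF to its eleven fingers might raise Kd through lost contacts or lower P through misfolding. The cause is unsettled, but the fingers can miss genuine sites, so their negatives are inconclusive. It follows that we should screen with full-length GST-CTCF, which E. coli produces in active form, and reject only probes that remain unshifted throughout a titration that shifts a known site.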